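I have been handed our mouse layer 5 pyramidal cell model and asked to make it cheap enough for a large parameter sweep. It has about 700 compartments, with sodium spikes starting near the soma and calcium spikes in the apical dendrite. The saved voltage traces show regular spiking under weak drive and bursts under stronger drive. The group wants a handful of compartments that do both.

My first thought is to merge branches while conserving axial resistance. But that shortens the tree, and a short apical trunk can lose its calcium spikes and bursts. Correcting area won't restore the distance, and extra calcium conductance may not help.

I'll keep the soma and merge the dendrites into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, from its branches' radii and lengths. Between soma and chain goes one long, thin cylinder with the dendrites' active and passive properties. Then I'll compute C, original over reduced dendritic area, and multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it.

Most of my time belongs to that coupler's length. I'll tune it at our axial resistivity, updating C each time, until somatic and dendritic voltages match in both firing modes. If bursts vanish, I must try longer and shorter, since excessive length also removes them.

Support for this fix comes from one hand-tuned Purkinje model, so I'll also apply the same channel block to both versions and compare before sweeping.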